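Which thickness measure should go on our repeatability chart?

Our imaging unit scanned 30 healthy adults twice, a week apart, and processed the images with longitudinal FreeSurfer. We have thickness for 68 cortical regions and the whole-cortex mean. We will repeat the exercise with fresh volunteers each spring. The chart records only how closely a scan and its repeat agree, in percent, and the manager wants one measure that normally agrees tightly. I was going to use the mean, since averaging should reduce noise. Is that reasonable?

Yes, use the mean.

Your argument would need more care if you wanted to tell whose cortex thins fastest over the years. That depends on the ratio of true variance in people's slopes to error variance. Averaging across the cortex reduces both in roughly similar proportions, so change in mean thickness is usually only about as reliable as change in a typical region, or slightly more so. You would then need long follow-ups as well as rescans, preferably from several cohorts.

However, your chart records only the agreement between scans a week apart. Differences in thinning rates play no part in that quantity, so you lose nothing by averaging them away, and you keep the reduction in error. You can proceed in the ordinary way.

1. Inspect the images and surfaces, using exclusion rules that will stay the same each spring. Record how many scans fail.
2. For each volunteer, calculate the percentage difference in mean thickness as d = 100 × (second − first)/(average of the two).
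3. Average d across volunteers to check for a systematic shift between visits.
4. Calculate the standard deviation of d. Divide it by √2 to obtain the error of a single measurement, and put that on the chart with its confidence interval.
5. Plot d against each person's average thickness to look for outliers or uneven spread. If the differences are roughly normal, report limits of agreement as their mean ± 1.96 standard deviations.
6. Repeat each year with the same acquisition settings, software version and interval, and with volunteers of similar ages.

Keep the two scans on separate days, because scans from one session can share errors and agree too well. Also, expect the gain from averaging to be smaller than a factor of √68, since motion and scanner effects can reach many regions together. Your measured differences already include those shared errors, so the charted value needs no further adjustment.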